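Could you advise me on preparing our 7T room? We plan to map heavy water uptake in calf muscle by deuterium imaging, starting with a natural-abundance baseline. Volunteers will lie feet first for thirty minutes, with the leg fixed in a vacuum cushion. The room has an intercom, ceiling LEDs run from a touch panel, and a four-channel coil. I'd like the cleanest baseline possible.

Most people would worry about movement, but your cushion should take care of that. I'd look at the touch panel, because it lets you command something off without knowing that it has stopped. Systems in that state often keep a little activity, which counts wherever the response is sensitive. In some mice, a drug-triggered DNA recombinase works in the thymus without any drug, enough to cause fatal overgrowth if it unleashes a growth-promoting gene.

Your panel may likewise leave the lighting drivers powered, which is probably why a dark room can be noisy at 46 MHz. Faint baseline signals would suffer most, making every uptake ratio less certain.

So isolate the lighting at its circuit breaker, which may be in the technical room. Have facilities confirm that you may switch it, and that oxygen monitoring, ventilation, intercom and emergency lighting stay available. Record phantom noise repeatedly with lights on, panel off and breaker off. The last is your reference, since the first two could share the same interference. Unless the panel proves equally quiet, warn each volunteer and scan with the breaker off.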